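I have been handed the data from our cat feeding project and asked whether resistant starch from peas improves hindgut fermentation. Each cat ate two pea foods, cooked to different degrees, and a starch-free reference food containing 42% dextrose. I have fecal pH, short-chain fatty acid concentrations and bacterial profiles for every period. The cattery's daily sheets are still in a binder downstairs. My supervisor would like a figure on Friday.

I need that binder first. So much dextrose can give dogs diarrhea, probably by drawing water into the gut. If cats react likewise, high pH, low fatty acids and shifted bacteria on the reference food would falsely flatter the peas. Results vary between labs, and I am extrapolating across species, so I will check stool scores, fecal dry matter, intake and weight by diet. If the reference caused diarrhea, I will report that as the likely explanation and compare only tolerated foods. Those may barely differ if their resistant starch range is narrow.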